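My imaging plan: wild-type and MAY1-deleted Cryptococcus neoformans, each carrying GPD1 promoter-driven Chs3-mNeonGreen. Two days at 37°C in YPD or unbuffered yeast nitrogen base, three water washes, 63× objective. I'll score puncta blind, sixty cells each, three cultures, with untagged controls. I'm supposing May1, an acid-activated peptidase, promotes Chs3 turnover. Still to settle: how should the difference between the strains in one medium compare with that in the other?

The strain difference should be larger in unbuffered yeast nitrogen base. If May1 promotes Chs3 turnover, the deletion should retain more Chs3-mNeonGreen puncta than wild type there, while the two should look similar in YPD.

The reason is pH. Over two days, cells acidify unbuffered minimal medium to roughly pH 3 to 4, where May1 is active. YPD stays much closer to neutral, so wild type has little May1 activity for the deletion to remove.

Could GPD1-driven overproduction distort this by overloading trafficking or turnover? It may raise the baseline number of puncta, but both strains carry the same construct and are compared within each medium, so that alone would not produce a MAY1-dependent difference. To hide one, it would have to swamp May1 almost completely, which seems unlikely in two-day cultures where synthesis has slowed and the peptidase has accumulated.

I'll set the detection threshold from the untagged controls and test the strain-by-medium interaction on puncta per cell, using the three culture means as replicates.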